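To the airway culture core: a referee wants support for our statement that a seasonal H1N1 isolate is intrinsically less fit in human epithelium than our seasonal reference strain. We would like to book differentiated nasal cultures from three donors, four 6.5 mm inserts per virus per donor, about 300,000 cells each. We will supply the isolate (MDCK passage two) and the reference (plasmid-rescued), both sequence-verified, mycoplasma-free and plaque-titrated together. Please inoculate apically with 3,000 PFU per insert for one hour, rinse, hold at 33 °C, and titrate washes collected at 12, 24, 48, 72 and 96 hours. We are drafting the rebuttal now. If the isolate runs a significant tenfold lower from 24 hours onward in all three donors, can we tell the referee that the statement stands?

The stocks have different histories, so the comparison begins before inoculation. Two MDCK passages could select adaptive mutations, but sequence verification largely answers that, and mycoplasma is excluded. Titrating together removes assay drift. However, plaques count only fully infectious virus. Influenza stocks can also contain defective particles with large internal genome deletions, which form no plaques and can leave the consensus sequence unchanged. Their abundance depends on how each stock was grown. Low passage makes a heavy load less likely, but does not exclude it when the passage inoculum is unknown, and a rescued stock need not carry the same load.

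Each insert receives 3,000 PFU on 300,000 cells, a multiplicity of 0.01. That would ordinarily make coinfection rare and dilute out interference. Yet the figure says nothing about how many uncounted particles arrive alongside, and matching by PFU delivers more of them from the poorer stock. The rinse removes free inoculum but leaves whatever has entered cells. There, defective genomes can stimulate interferon, or be amplified when spreading virus reaches them. In differentiated epithelium, either could depress yields from 24 hours onward.

The later steps raise less concern. A temperature of 33 °C suits nasal cultures, repeated washing treats both viruses alike, and five time points can distinguish a delay from a sustained deficit. A difference in plaquing efficiency affects both input and output, so it is partly offset. Agreement across three donors argues against a donor peculiarity, but every insert receives one of the same two stocks. A stock artifact could therefore be just as consistent and statistically significant as a genetic difference.

That result alone would show that this preparation grows less well, and would not yet justify "intrinsically". Confidence in that limit is high, although nothing shows that the isolate stock actually is defective. Before inoculating, compare both stocks for genome copies per PFU and deleted segments, and if they differ materially, regrow them at very low multiplicity until comparable. If the tenfold deficit appears with comparable stocks, tell the referee that the statement stands for human nasal epithelium.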